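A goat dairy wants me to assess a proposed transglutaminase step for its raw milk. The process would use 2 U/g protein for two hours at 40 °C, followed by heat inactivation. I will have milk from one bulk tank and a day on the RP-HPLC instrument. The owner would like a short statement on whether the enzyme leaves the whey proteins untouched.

I shouldn't sign that statement on chromatograms alone. In pasteurized skim milk, Activa YG at 1–3 U/g protein for half an hour at 50 °C makes whey monomer bands fade, while the whey peaks can actually gain area. Raw goat milk on a different schedule lies outside those conditions. Its whey proteins might escape, so I need to look before saying either thing.

My starting point is a non-reducing 4–20% SDS-PAGE gel with milk protein standards. I'll divide the tank sample into portions at 0, 1, 2 and 3 U/g and give them all the dairy's incubation and inactivation. A further enzyme-free portion will miss the inactivation, so I can see what their heating does by itself.

At equal loading, whey bands that decline against the heated zero-dose milk will mean that the preparation is removing monomers, regardless of peak size. I'll tell the owner that the whey proteins appear preserved only if the gel shows no such decline.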